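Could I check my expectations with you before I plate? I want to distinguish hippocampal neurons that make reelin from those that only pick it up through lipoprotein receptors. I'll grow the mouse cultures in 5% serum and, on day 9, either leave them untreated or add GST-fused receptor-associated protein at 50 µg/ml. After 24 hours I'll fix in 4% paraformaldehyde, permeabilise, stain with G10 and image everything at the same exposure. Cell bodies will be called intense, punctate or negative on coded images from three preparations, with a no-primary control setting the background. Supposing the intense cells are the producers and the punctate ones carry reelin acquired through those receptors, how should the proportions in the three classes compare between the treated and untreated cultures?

Receptor-associated protein competes with ligands for the LDL receptor family, including the reelin receptors ApoER2 and VLDLR. Your 50 µg/ml is roughly 0.8 µM of fusion protein, well above its nanomolar binding affinities, so it should block most new uptake. Reelin already inside endosomes will continue to be degraded, and 24 hours should allow much of it to clear. Cells that depend on uptake should therefore lose their puncta, while producers keep making reelin and retain their strong cell body staining.

Could the GST portion change the staining by itself, given that your comparison is with untreated cells? It would have to alter reelin synthesis, uptake or detection appreciably. GST has no established affinity for reelin or these receptors, G10 recognises reelin's N-terminal region, and a soluble protein added to the medium has little access to the secretory pathway where producers hold their reelin. It is also a small addition to the few milligrams per millilitre of protein supplied by the serum. I wouldn't expect the tag to move cells between your classes.

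So the treated cultures should have a markedly lower proportion of punctate cells, a corresponding rise in negative cells, and about the same proportion of intense cells as the untreated cultures. A few punctate cells may remain if blockade or clearance is incomplete, but the shift should run from punctate to negative in all three preparations.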